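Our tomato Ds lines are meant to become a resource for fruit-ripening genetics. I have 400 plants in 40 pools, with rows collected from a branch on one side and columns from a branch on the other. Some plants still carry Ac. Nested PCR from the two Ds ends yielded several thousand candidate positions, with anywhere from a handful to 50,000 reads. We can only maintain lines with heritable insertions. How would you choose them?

Choose by whether both branches report the insertion. Ranking by reads is tempting, but junction efficiency can outweigh genotype by a wide margin. A somatic insertion that amplifies well may outrank an inherited one that amplifies badly, and one end of a true insertion may never appear. Fortunately, a given junction performs much the same in its row and its column.

After checking for Ds bases beyond the primer, put both orientations on one coordinate by moving reverse starts back seven bases, since the duplication is eight. Sum them, regarding a second junction as a bonus. Merge positions within about three bases only if they share pools. Normalize as count × mean pool total ÷ that pool's total.

Now take a low cutoff from the background in unrelated pools, and keep the plant wherever exactly one row and one column exceed it. Do not reject a pair for being lopsided.

Plants with Ac may flood their pools with single-axis sites, so inspect calls where such pools cross. Before discarding any lines, test offspring from a range of calls, including sparse and one-sided ones.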